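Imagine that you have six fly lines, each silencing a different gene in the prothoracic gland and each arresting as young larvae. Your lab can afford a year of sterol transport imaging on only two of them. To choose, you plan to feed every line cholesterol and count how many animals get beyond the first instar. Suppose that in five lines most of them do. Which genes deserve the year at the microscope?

You cannot choose yet, because a gene can pass that test without having anything to do with transport. When RNAi weakens the ecdysone pathway broadly, cholesterol brings most larvae to a small second instar, and so does 7-dehydrocholesterol. The likely explanation is that the remaining enzyme activity makes one molt's worth of hormone from the extra substrate. Some animals manage that molt with no supplement at all. Rank your genes on it, and you may spend a year imaging the wrong process.

So move the finish line. Give each knockdown vehicle, cholesterol, 7-dehydrocholesterol or ecdysone, on replicate plates. On day 5, note body size and the fraction in the third instar. Ecdysone gets broadly weakened animals there efficiently, which makes it your yardstick for each precursor. Include an npc1a trafficking knockdown to show that your cholesterol food works, and keep following the cholesterol groups.

Give the microscope time to lines in which cholesterol restores normal development. A line that merely gains small second instars has not earned a place.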